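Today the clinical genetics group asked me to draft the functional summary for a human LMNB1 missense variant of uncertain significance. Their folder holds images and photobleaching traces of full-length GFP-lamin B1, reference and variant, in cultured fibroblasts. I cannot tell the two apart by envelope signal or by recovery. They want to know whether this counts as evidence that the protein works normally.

A quick verdict of "functionally normal" could clear a variant that assembles badly. Lamin B1 stays farnesylated, and that tether might keep both readouts looking healthy. I need reference and variant each with and without a CaaX cysteine-to-serine change, imaged and bleached in the same line at matched expression. If they diverge only when untethered, I will suspect a concealed defect. The precedent is slim and comes from flies, so I must test it here. My interim summary will say that no difference was detected, but membrane anchoring could be hiding one.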